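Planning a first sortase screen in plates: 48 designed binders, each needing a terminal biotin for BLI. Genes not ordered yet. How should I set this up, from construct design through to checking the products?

I would label the C terminus, unless it lies near the binding interface.

1. Order each binder followed by a flexible linker such as GGGGSGGGGS, sortase motif, glycine and His tag. Keep the linker even on disordered ends, since a run of acidic residues directly before the motif can slow ligation. Include a known binder.
2. Express in deep-well plates, nickel purify and desalt.
3. Pilot four binders at 20 µM with 2 µM His-tagged heptamutant sortase and 0.5 mM triglycine biotin peptide in HEPES saline, pH 7.5, for two hours at room temperature, then run the plate.
4. Remove enzyme and unreacted binder with nickel resin.
5. Desalt twice, since free peptide competes for streptavidin sensors. Check that the cutoff suits small binders.
6. Confirm by intact mass and sensor loading.

Label obstructed designs at the N terminus instead. If you only ever need biotin, AviTag with BirA coexpression is simpler.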